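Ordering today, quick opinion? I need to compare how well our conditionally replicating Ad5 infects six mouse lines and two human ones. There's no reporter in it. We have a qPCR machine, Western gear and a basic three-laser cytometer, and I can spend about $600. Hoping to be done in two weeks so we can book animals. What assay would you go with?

I'd use intracellular flow for E1A at 24 hours. It gives you the percentage of infected cells, and E1A is expressed early, whereas hexon can undercount mouse cells that admit virus but replicate it poorly.

1. Order an anti-Ad5 E1A antibody such as clone M73, a far-red secondary if needed, and a fixable viability dye. That should roughly fit your budget. Check that any E1A deletion in your virus spares the epitope.
2. In week one, titrate the antibody on infected and uninfected A549 or your most permissive human line. HEK293 cells make a handy staining control because they already express E1A.
3. Seed about 100,000 cells per well in 12-well plates. The next day, count a spare well of each line and infect at 0, 10, 100 and 500 infectious units per cell, adding MOI 1 for the human lines. Use a small volume with 2% serum for two hours, then wash and refeed.
4. Harvest at 24 hours, including floaters. Stain for viability, fix in 4% formaldehyde for 15 minutes, and permeabilize in cold 90% methanol before antibody staining. Gate each line against its own stained, uninfected control.
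5. Run three independent infections by the end of week two. Samples keep in methanol at -20, so you can stain them together.

With any leftover money, buy hexon primers and compare viral genomes by qPCR at 4 and 48 hours. A rise shows genome replication, which E1A cannot. Make qPCR your main assay if staining fails or a tumor-specific promoter drives E1A, since promoter activity would confound the comparison. Trypsinize and wash the early samples well to reduce surface-bound virus. An E1A Western is another fallback, but only gives a population average.

Before booking animals to study oncolysis or spread, titer 72-hour lysates from your best two mouse lines on HEK293 against a 4-hour baseline. Mouse cells can copy the genome yet make very little infectious virus. For immune studies, keep any line that expresses E1A, since it may respond in mice even without progeny or killing. Retest negatives at MOI 1,000 at 24 and 48 hours before dropping them.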